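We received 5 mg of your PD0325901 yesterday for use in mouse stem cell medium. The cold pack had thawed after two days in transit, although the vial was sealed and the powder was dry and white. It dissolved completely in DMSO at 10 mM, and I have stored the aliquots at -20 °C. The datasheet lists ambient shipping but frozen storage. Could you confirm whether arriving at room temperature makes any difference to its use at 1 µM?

Arriving at room temperature should make no difference, and you can use it at 1 µM as planned. PD0325901 is stable as a dry solid over a few days at ambient temperature, which is why the datasheet allows ambient shipping. The frozen storage recommendation is for keeping it over months to years. A sealed vial of dry, white powder that dissolves completely gives no cause for concern.

Dilute your 10 mM stock 1:10,000, which is 5 µL per 50 mL of medium and adds only 0.01% DMSO. Let each aliquot thaw fully before opening, since DMSO absorbs moisture, and mix it promptly into medium at room temperature or warmer. Keep the remaining aliquots tightly capped and dark at -20 °C, avoid repeated thawing, and follow the datasheet's shelf life for solutions. Supplemented medium is best kept at 4 °C and used within a week or two.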